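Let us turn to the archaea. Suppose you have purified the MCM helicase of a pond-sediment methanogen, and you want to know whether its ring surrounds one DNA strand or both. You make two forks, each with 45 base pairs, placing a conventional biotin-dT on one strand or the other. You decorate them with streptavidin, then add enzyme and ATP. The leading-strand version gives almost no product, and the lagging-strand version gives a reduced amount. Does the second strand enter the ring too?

You cannot tell yet. To make product, an enzyme has to get on and then get through, and your gel multiplies those two chances together. With CMG, the eukaryotic relative, a protein waiting on a short fork can remove about half the signal, seemingly by making it harder to get on. We should not assume that MCM behaves identically, so we test it.

Set up three tubes. In the first, let MCM bind bare forks under conditions that permit loading without unwinding, trying ATPγS to begin with. Then saturate the biotin sites, and finally add ATP with excess biotin. In the second, attach the obstacle before the enzyme. Leave it out of the third. If only the second tube suffers, you have a loading defect and no evidence that both strands enter the ring.

Your obstacle must also stay attached. Streptavidin grips conventional biotin-dT well on a single strand but escapes from it in a duplex. Choose traptavidin or a PEG4 linker, and confirm retention on duplex DNA with free biotin and no enzyme, at your reaction's temperature and duration.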